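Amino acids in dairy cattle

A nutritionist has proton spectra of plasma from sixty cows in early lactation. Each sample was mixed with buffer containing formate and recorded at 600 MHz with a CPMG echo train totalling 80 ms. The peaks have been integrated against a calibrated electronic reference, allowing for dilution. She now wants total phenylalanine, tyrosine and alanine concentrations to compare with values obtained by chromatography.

These integrals underestimate totals, sometimes by a third, because CPMG suppresses signal from protein-bound molecules. Fast-exchange binding also broadens each surviving peak in step with its loss, so the existing spectra supply the correction.

Measure one resolved line per metabolite at half height, in Hz. Subtract its width in a protein-free standard with matching buffer, temperature and apodization. Then remove shimming differences by subtracting formate's extra width, sample minus standard. With the remainder, B, calculate for each cow:

Total = Visible × (0.9984 + 0.567 × B).

These empirical coefficients apply at 600 MHz and 80 ms. Check the estimates against methanol-extracted aliquots.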